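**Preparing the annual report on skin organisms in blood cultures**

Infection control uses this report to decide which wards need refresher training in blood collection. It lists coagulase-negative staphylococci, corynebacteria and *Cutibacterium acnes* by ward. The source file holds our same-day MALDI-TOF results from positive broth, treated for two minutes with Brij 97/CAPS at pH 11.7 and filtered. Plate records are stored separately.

1. Count *C. acnes* from colonies grown anaerobically from untreated broth. The same-day file may miss it entirely. Despite its thick wall, the buffer reportedly lyses it, and formic acid cannot restore material lost through the filter.

2. Seed blood-containing bottles with each reported species, using *Escherichia coli* as a positive control. Wall type does not reliably predict tolerance. Evidence for the loss is also limited and varies between laboratories, so we need our own check.

3. Identify both processed broth and colonies. Successful colony identification excludes a database gap.

4. For repeated failures, treat equal portions of blood-free suspension with buffer or saline, filter, and compare spectra. Divide cells retained after buffer by cells retained after saline. Count microscopically, since dead but intact cells remain identifiable.

5. If only the buffer portion fails, use colonies until different chemistry is validated. Longer exposure risks further loss.

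6. Check agreement with subculture for each species before ranking wards. Plentiful staphylococci can keep overall agreement high while wards with more *C. acnes* look misleadingly clean.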